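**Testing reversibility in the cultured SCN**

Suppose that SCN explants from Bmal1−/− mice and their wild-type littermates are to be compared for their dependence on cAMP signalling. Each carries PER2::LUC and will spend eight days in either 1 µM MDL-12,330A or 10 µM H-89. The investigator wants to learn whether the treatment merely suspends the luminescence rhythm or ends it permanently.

The two genotypes require different recovery schedules. With either inhibitor, one washout immediately restores wild-type rhythms, but Bmal1−/− rhythms usually reappear only after a second. Although this difference is known from observation without quantified rates, it makes an early flat trace inadequate evidence of permanent loss. Wash by transferring each membrane to a new dish of fresh, drug-free medium, and continue recording. Three to seven days is a reasonable trial interval. Then transfer any still-arrhythmic mutants again, and record for another week before classifying their rhythms as lost.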